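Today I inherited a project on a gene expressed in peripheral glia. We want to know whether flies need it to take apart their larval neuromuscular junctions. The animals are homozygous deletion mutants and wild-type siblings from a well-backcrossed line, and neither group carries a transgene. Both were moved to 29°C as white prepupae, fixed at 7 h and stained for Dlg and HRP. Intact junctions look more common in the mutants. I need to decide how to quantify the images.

Glia, 29°C and persistent junctions make me think of repo-GAL4, which can hold back a majority of junctions without any effector. That matters when experimental animals carry the driver and their controls do not, and it makes a driver-only cross necessary from day one.

These flies have no driver, though. The deletion is the intended difference, and backcrossed siblings are the appropriate comparison. Adding a GAL4 cross would tell me nothing about them, so I will analyze the two groups as planned.

I will code the filenames and score muscle 4 in A3 blind. An unbroken Dlg border with no filopodia will mean postsynaptic arrest. Two or more distinct, connected HRP boutons will mean presynaptic arrest, tallied separately. For each, I will report mutant minus wild type, with uncertainty calculated at the level of the animal.

I will also confirm that the mutants reach other prepupal landmarks on time. If they do and the difference holds, it supports a role for the gene in dismantling, although a whole-animal deletion cannot locate that role in glia.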